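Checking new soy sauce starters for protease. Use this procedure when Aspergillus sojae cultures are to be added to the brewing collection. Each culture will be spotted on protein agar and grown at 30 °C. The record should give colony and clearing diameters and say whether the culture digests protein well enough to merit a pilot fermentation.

A reading taken straight from the incubator could reject a good starter. The related A. oryzae grows over its halo at 30 °C, so check for this in A. sojae, where the following schedule is unproven.

1. Spot 1,000 conidia on replicate Czapek-Dox plates with 1% skim milk replacing sodium nitrate, since nitrate can hide weak activity. Include a known producer and uninoculated plates for reference.
2. Measure colonies and clearing on days 2 and 3 at 30 °C, as an early reading may serve equally well.
3. Mark colony edges to reveal further spread, hold for 7 days at 4 °C, and remeasure.
4. Assay supernatants for important negatives, which may be weak producers. Switch entirely to supernatants if colonies spread in the cold or the known producer fails.

Cold probably halts the mycelium while secreted enzyme keeps diffusing and digesting, but that explanation is untested. Older mycelium might also release protease late. These readings cannot separate the two, and the steps are the same either way. If any halo becomes readable only after chilling, give every culture the same hold.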